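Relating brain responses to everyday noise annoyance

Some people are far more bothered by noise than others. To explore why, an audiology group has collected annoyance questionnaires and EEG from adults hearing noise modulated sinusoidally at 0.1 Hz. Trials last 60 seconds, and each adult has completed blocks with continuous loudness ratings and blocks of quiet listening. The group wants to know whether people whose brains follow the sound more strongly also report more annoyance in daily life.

The correlation is interpretable only if the EEG score reflects the sound. Frequency tagging usually sums the fundamental and its harmonics, but at this slow rate, rating can add peaks at 0.2 and 0.3 Hz while scarcely affecting 0.1 Hz. A summed score might then correlate with annoyance because of how people perform the rating. Build the score from the fundamental alone.

1. Preserve slow activity with a high-pass cutoff of about 0.02 Hz or lower. Use an average reference and choose a cluster beforehand, such as Cz and its neighbors.
2. Inspect the waveforms. Rising loudness can evoke transients of 0.5 to 2 seconds, which look like an oscillation in the spectrum when they repeat.
3. Remove them identically in all blocks. Apply a 0.5-second moving mean to each trial, s0, to form s1. Apply a 2-second median filter and then a Gaussian with a 1-second full width at half maximum to s1, forming s2. Keep s0 − s1 + s2. Adjust the windows to your transients, staying well below one cycle.
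4. Fourier transform all six cycles without padding, and average log power across trials to obtain L(f). For each block type, calculate L(0.1) − [L(0.083) + L(0.117)]/2.
5. Calculate phase coherence, |mean(exp(iφ))|, from the trial phases at 0.1 Hz.
6. Compare rating with listening separately at each frequency. Include a harmonic only if it persists during listening, and estimate it from those blocks.
7. Confirm that the fundamental scores exceed zero across participants and that coherence exceeds that of equally many random phases. Only then correlate scores with annoyance.

With transients removed, slow sound may leave no reliable fundamental. Report that outcome and stop, since substituting harmonics would bring back the ambiguity. The evidence here is limited, and it establishes neither that slow sound never entrains nor that rating always spares the fundamental. Even a reliable score remains unvalidated as a measure of hearing sensitivity.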